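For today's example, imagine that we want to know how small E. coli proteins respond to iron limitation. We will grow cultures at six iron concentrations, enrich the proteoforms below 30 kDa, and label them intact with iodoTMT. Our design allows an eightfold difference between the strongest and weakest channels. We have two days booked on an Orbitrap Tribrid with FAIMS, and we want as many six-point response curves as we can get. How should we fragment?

Fragment each precursor twice, with CID at 25% for its sequence and HCD at 80% for its reporters. You will give up about three identifications in ten, and you will get roughly double the complete curves.

You may be tempted to let one stepped HCD scan at 30/40/50% do both jobs. Only about one cysteine-containing identification in four then has all six reporters, probably because good sequencing energies leave most tags uncleaved. A standard made from one lysate will still return accurate ratios, so accuracy gives you no warning. With separate scans, plan on about six in ten.

You can see where your own sample stands by injecting one pool, at your real channel ratios, under each scheme. Count the cysteine-containing proteoforms with all six reporters, and work out their share of cysteine-containing identifications. If both runs are poor, look at your weakest channels, your loading and your labeling. If the stepped run quantifies just as many, keep it. If the paired scans win, as you should expect here, spend the rest of the booking on them.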